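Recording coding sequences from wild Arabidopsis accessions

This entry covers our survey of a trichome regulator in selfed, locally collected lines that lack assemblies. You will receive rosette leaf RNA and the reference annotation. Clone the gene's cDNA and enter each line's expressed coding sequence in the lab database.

A hasty entry could record a minor transcript as the only one, because duplicated first exons with different 5′ UTRs can amplify very unequally, even in selfed lines.

1. Always run two non-overlapping 5′ UTR forward primers separately with one 3′ UTR primer, since a strong band can conceal bias.
2. Tally about twelve clones from each reaction separately, so that a changed majority shows.
3. When forms conflict, sequence the genomic locus and upstream region before entering anything, because counts cannot identify copies. Record every confirmed form.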